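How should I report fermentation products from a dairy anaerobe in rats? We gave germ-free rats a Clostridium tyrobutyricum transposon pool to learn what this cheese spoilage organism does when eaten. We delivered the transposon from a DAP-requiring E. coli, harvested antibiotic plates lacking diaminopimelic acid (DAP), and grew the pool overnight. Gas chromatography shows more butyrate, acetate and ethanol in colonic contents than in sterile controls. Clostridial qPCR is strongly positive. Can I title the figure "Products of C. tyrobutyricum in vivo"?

That title could credit your Clostridium with compounds made by E. coli, or by the two together. The donor usually resists the transposon's antibiotic, leaving DAP starvation as the sole barrier. Leftover DAP, cross-feeding or escape from auxotrophy could let cells through, and harvesting whole plates collects them. Its frequency is not established, but E. coli that can grow in a germ-free gut may become very abundant. Your qPCR ignores it, and your controls never received the pool.

Here is how to find out.

1. Spread the outgrown inoculum on agar with and without DAP, and incubate in air to exclude the Clostridium. Colonies only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant. No colonies from N library cells puts the culturable donor fraction below about 3/N at 95% confidence.

2. If you recover donor, apply a separate counterselection that your recipient tolerates. Recheck purity and insertion diversity before reusing the pool.

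3. Most importantly, examine the rats even if those plates are clean. Submit existing gut DNA for shotgun profiling, or at least E. coli qPCR, with germ-free samples, extraction blanks and a donor-spiked sample. Follow positives with donor-specific markers and culture, because a recent dose can leave dead-cell DNA.

4. Divide each species' reads by its genome size, scale these values to sum to one, and multiply by total cells per gram from flow cytometry.

5. Choose the caption accordingly. Finding only the recipient supports "monocolonised", with a detection limit. Finding donor requires "mixed exposure", with both loads. Without testing, use "rats given the library" and say carryover was not excluded.

If donor is present, acetate and ethanol are particularly doubtful, and cross-feeding could affect butyrate too. Plot them against donor load, remembering that a flat relationship clears nothing. Repeating the key measurements with pure wild type is stronger evidence.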